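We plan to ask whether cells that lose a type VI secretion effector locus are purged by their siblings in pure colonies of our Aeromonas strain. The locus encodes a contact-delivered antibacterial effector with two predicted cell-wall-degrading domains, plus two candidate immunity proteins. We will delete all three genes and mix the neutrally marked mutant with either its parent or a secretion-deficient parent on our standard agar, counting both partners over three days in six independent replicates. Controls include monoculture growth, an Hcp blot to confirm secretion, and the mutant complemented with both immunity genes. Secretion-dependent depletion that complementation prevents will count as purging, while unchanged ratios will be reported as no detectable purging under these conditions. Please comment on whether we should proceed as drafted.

Your mutant begins by losing the effector and both candidate immunity genes together, so it has no toxin of its own to suffer from. Any immunity protein inherited during construction will have been diluted away long before mixing. It also keeps its immunity to the strain's other effectors, which makes this locus the relevant difference between the partners.

Once on agar, it needs to be hit. Removing an effector can impair assembly of the secretion apparatus, but the attacker here is the intact parent, so weaker firing by the mutant would not remove the challenge. The Hcp blot confirms that the parent secretes. It does not prove delivery of this particular effector, but depletion prevented by the immunity genes would supply that evidence, and your negative wording makes no claim about delivery.

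The effector next has to reach the cell wall and meet whatever protection remains. Uncertainty over which candidate provides immunity could have mattered, but you delete and restore both. An immunity homolog elsewhere, or envelope defenses favored by your medium, might keep the mutant alive. That would undermine a claim that the effector is harmless, yet it would be a true answer to whether these cells are purged on this agar.

As the colony grows, the partners may separate into patches, sheltering some mutants from contact. Such shelter is part of colony life, and counting over three days should show an early decline even if it later levels off. Your criterion requires depletion rather than extinction, so survivors would not mislead you.

Finally, the cells are recovered and counted. A slow-growing mutant could look purged, but it would also lose against the secretion-deficient parent, and the monocultures would help expose the defect. Counting both partners also shows which population is responsible for a changing ratio.

I cannot predict whether you will find purging, but I am fairly confident that either outcome would support the interpretation you have assigned to it. Proceed as drafted.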